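Five minutes at 95 °C in detergent may not permanently stop SpyCatcher from bonding to its protein partner, SpyTag. The two can apparently keep joining in storage, possibly after refolding, so a later gel overstates the original coupling. A step assumed to hold a sample still may allow it to change.

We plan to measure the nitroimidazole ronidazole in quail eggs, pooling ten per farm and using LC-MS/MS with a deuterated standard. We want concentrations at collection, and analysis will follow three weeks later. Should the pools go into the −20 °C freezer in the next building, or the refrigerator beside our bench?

The parts correspond as follows:

- Chilling, like boiling, is the supposed stop.
- The three weeks match the wait for the gel.
- Ronidazole matches the unreacted protein, so any loss would make farms look cleaner.

No shared mechanism is implied, and for this drug and species, loss is only a suspicion. It is a serious one, because related metronidazole falls by about 60% in hens' eggs over a month at 4 °C, and its hydroxy metabolite by about 75%. Both survive that month at −20 °C.

Choose the freezer, and fill single-use tubes on collection day. Beforehand, assay egg from dosed quail immediately and after three weeks frozen, in replicate against fresh standards. Accept that storage only if the results agree.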